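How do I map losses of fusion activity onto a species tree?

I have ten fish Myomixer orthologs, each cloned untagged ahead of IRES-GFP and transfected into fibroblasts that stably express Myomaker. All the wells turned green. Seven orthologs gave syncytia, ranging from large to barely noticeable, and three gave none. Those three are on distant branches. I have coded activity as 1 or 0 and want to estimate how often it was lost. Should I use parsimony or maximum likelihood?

Verify the three zeros before fitting either model, since every inferred loss depends on them. Weak fusogens can appear dead when IRES-GFP follows their coding sequence. Fluorescence cannot exclude this, because the reporter is translated separately from Myomixer. Your tree could therefore turn modest activity into three evolutionary losses.

Rebuild the panel in a common vector with no tag and no second coding sequence on the message, starting with the negatives. Test old and new plasmids together in your Myomaker cells, including empty vector and a proven ortholog. Repeat in 293T cells supplied with Myomaker, with the same controls. Put the GFP transfection check in separate wells, and score nuclear and F-actin staining at matched times, such as 18 and 48 hours.

Code the tree from the new plasmids. Any reproducibly rescued ortholog becomes a 1, annotated as construct-dependent. A remaining 0 means only that fusion was undetected where the control worked. Then compare both reconstructions.

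How often the cassette masks activity in this family is unknown, which is why the direct check matters.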